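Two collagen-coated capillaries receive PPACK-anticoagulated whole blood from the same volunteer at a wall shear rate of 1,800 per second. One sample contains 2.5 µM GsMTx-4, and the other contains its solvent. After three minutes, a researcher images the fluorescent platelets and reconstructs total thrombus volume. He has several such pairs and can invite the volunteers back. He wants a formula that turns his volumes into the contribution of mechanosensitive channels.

The telling detail is the use of whole blood, whose ectonucleotidases clear ATP and so keep the platelet channel P2X1 from desensitising. P2X1 helps thrombi grow, and 2.5 µM GsMTx-4 weakens its calcium response by about 40%.

Let C be the vehicle volume and G the volume with GsMTx-4. In a simple model, G = C × m × p, where p is the fraction of volume surviving partial P2X1 inhibition and m is the fraction surviving the peptide's other actions. Two capillaries reveal only the product mp. Whenever p is below one, 1 − G/C exceeds the desired quantity, 1 − m.

Now block P2X1 completely with NF449, giving volume N. Added GsMTx-4 has no P2X1 activity left to remove, so the volume with both drugs is NG = N × m′. The prime allows for overlap between the pathways. Hence 1 − NG/N isolates inhibition beyond P2X1.

To obtain it, follow these steps.

1. Load washed platelets with Fura-2, and supply external calcium and 0.32 U/mL apyrase. Verify that 1 µM NF449 eliminates the response to 10 µM α,β-methylene ATP, and test GsMTx-4 alongside it.
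2. Prepare C, G, N and NG from each donation, matching solvents and using 1 µM NF449 and 2.5 µM GsMTx-4. Thirty seconds of peptide pretreatment suffices.
3. Perfuse, measure volumes and compute 100 × (1 − NG/N) per volunteer.
4. Multiply by N/C to obtain 100 × (N − NG)/C, the share of untreated volume. Report both, naming their denominators.
5. If N equals C, investigate desensitisation or antagonist failure.
6. Check shear dependence using stirred, collagen-induced aggregation, which GsMTx-4 should spare.

The gap from the two-capillary estimate is not purely off-target action, since pathways overlap and NF449 leaves less thrombus to inhibit. The derived quantity is the P2X1-independent, GsMTx-4-sensitive component, and only genetic evidence could tie it to Piezo1.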